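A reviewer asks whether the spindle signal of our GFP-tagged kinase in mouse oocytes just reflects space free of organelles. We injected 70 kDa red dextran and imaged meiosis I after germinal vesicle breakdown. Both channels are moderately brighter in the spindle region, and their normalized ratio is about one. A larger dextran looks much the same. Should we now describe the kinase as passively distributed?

Hold off until you have tried a chemically different reference. Two dextrans can agree because they share the same bias. In worm embryos, dextran accumulates around the spindle across sizes, unlike polyethylene glycol (PEG) or free fluorescent proteins. Any such excess lowers your corrected kinase value by the same factor. This behavior is sparsely documented and unexplained, so it needs checking in oocytes.

Inject nonreactive red PEG large enough to stay outside the intact germinal vesicle. Follow its spindle-to-cytoplasm ratio to a plateau, and compare that with free GFP and dextran in separate oocytes at the same stage.

If PEG and GFP settle together near one while dextran sits higher, drop dextran as the baseline. Image the kinase with PEG, divide the kinase's spindle-to-cytoplasm ratio by PEG's, and report the uncorrected ratio too. A quotient above one supports enrichment without proving binding. If PEG exceeds GFP, try another dye or polymer. If all three references match the kinase, the reviewer's explanation becomes reasonable.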